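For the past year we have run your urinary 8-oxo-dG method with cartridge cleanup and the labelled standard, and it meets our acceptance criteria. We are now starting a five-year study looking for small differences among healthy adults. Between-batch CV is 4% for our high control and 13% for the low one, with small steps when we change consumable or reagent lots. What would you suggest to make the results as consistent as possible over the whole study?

The biggest gain will come from arranging samples so that batch differences can't look like biological ones. If you can, store single-use aliquots at −80 °C and analyse them in one or a few campaigns. Keep each participant's samples in the same batch, balance comparison groups across batches and randomise the run order. The method itself is working, so I'd leave its chemistry alone.

The low control deserves some attention first, because healthy adults may sit near it. A CV of 13% against 4%, with steps between lots, suggests a small additive background or interference that the labelled standard can't correct. Check whether both controls move by similar absolute amounts. If so, compare extracted blanks and qualifier ratios across lots, and adjust the cartridge wash or separation only if you find something. Similar percentage shifts point instead to calibrator preparation. If the low control is just as variable within batches, extract or inject more, provided suppression doesn't increase. Use 1/x² weighting, with several calibrators around the study range.

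Reserve one lot of cartridges and labelled standard for as long as shelf life allows. Before any unavoidable change, run about 20 urines and your controls with both lots, setting an acceptable mean difference beforehand, perhaps 5%, or less if your expected effect demands it. Check each new calibrator stock by UV absorbance and against the old one.

Prepare low, middle and high urine pools now, enough for five years plus half again, and split them between two freezers. Run them in duplicate in every batch and chart them against fixed means, recording lot changes. Repeating about 5% of samples in later batches gives an independent check on drift. If you must analyse as you go, these links let you estimate batch effects in the statistical model.

Finally, standardise collection, ideally with two or three first-morning urines per visit, and control the creatinine assay equally carefully, since its drift goes straight into your normalised results.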